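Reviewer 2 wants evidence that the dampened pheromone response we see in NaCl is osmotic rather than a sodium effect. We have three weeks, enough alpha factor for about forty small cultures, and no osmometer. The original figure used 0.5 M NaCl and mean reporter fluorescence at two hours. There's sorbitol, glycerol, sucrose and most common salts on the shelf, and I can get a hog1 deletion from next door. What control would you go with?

I'd use sorbitol at matched osmolarity, with KCl alongside. About 0.9 M sorbitol matches 0.5 M NaCl, and a calculated match using published osmotic coefficients is normally accepted without an osmometer.

1. Prepare the same medium with no addition, 0.5 M NaCl, 0.5 M KCl or 0.9 M sorbitol. Avoid sucrose, which yeast hydrolyzes, and glycerol, which is the cell's own osmolyte.
2. Split one exponential culture across these, with and without alpha factor, keeping the original dose, order of addition and two-hour readout.
3. Run four biological replicates on separate days. That uses only sixteen pheromone cultures, leaving plenty for repeats.
4. Stain every condition with a viability dye spectrally separate from your reporter, average only live cells and report the fraction excluded. Sorbitol plus high-dose pheromone can kill far more cells than KCl plus pheromone, and dead cells could pass for dampening in a mean. The extent may depend on strain and dose.
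5. Subtract each condition's own background and report induction relative to the unstressed control, with confidence intervals.

Similar dampening in all three solutes supports an osmotic effect. Dampening in both salts but not sorbitol suggests an ionic effect, while NaCl alone points to sodium. If sorbitol gives a partial effect, spend the spare cultures on matched dose series, such as 0.25, 0.5 and 0.75 M NaCl against 0.45, 0.9 and 1.3 M sorbitol.

I'd leave the hog1 deletion next door. It is osmosensitive, and osmotic stress activates its mating pathway through crosstalk, so it would muddy the result without answering the reviewer's question.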